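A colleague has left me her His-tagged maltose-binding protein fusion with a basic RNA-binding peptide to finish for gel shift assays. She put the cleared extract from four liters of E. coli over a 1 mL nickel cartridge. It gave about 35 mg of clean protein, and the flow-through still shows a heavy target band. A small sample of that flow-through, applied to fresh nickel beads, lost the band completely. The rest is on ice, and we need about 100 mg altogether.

Most people would reach for a bigger column, and I think that is right. I pause only because basic peptide fusions can run through nickel even when there is room to bind, possibly because the tag is inaccessible. In that situation extra resin achieves little, the eluate tends to be dirty, and I would consider leaving unclarified lysate overnight with 0.2% sarkosyl.

But this leftover protein bound fresh beads with no treatment at all, so its tag is available. The first cartridge also delivered tens of milligrams per milliliter, about what such resin holds. It was simply full. A night in detergent would create no new binding sites and would expose the peptide to proteases for longer.

I will estimate the remaining target against standards on a gel and choose enough resin for roughly twice that amount. Today I will load the saved flow-through, wash, and elute with imidazole in her usual buffers. Once a gel confirms depletion and purity, I will pool the clean fractions and dialyze. The next prep gets a larger column from the start.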